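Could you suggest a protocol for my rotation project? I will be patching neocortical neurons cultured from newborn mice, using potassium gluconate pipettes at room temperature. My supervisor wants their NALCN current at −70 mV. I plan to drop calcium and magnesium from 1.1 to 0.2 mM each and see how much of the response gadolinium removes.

Add 1 µM TTX and steps spanning −100 to −50 mV. In these cells, the gadolinium-sensitive response reverses near −60 mV, so a small resting signal doesn't establish that NALCN is small.

At each voltage, subtract the divalent-switch response in 10 µM gadolinium from the unblocked response. If yours also reverses well below zero, estimate NALCN at rest as 0.7 times the −100 mV difference. This presumes pure NALCN with constant conductance and could miss in either direction. Verify it by knockdown, and report it beside the resting value only if conductance levels off at the most negative steps.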